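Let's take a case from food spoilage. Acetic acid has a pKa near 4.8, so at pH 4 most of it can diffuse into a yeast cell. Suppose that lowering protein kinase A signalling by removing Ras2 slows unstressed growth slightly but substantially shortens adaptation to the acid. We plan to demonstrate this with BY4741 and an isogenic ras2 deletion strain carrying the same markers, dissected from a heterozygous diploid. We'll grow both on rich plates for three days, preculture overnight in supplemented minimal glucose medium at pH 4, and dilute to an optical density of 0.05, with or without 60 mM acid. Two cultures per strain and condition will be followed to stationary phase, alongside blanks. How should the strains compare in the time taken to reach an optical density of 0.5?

The time to reach an optical density of 0.5 combines any lag with about 3.3 doublings, so the question is whether the mutant's shorter adaptation outweighs its slower growth. As a rough illustration, a 10% penalty on a two-hour doubling time costs about 40 minutes, or perhaps one to two hours at the slower growth rate in acid. At pH 4, your dose gives about 52 mM undissociated acid, which should impose a lag of many hours, possibly a day or more. Shortening that substantially would easily repay the penalty.

One concern is that a background mutation in either isolate could masquerade as the Ras2 effect, since duplicate cultures would share it. It would have to shift the lag by hours, however. Your mutant is isogenic, marker-matched and derived by dissection, and a slight growth defect gives suppressors little advantage over such brief propagation. A second segregant would strengthen the attribution, but an isolate quirk is unlikely to reverse the result.

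Without acid, expect the ras2 deletion to reach 0.5 slightly later than BY4741, probably by an hour or less. With 60 mM acid, both will be delayed, but the deletion should get there clearly earlier, probably by several hours or more.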